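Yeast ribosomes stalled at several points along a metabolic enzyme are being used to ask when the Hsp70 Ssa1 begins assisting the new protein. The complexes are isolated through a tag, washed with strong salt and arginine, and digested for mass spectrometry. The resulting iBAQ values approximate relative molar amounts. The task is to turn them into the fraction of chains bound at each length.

Digestion erases information about where a protein sat. Since each particle contains one large subunit, the data give only total occupancy at length L:

O(L) = iBAQ(Ssa1) / mean iBAQ(60S proteins).

Let C(L) be the original chain occupancy, f the fraction surviving purification, and B the binding elsewhere on the particle. In the simplest case:

O(L) = f × C(L) + B.

Treating O as a lower bound on C is safe only if B is negligible. Yet a wash that lowers f may also raise B, by removing the 40S and freeing ribosomal segments that resemble unfolded substrates. Three checks follow.

First, this route to B requires an open interface, so apply the same normalisation to look for depleted 40S proteins and recovered eIF6.

Second, B should be similar across identically purified lengths, while C generally varies. A flat O could therefore be entirely B.

Third, the terms differ in location, so map Ssa1 by crosslinking mass spectrometry. Chain links with varying O support engagement. Purely ribosomal links with flat O suggest background, provided the chain crosslinks to other partners. C then remains unknown.

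The mechanism is inferred from sparse human evidence, and these checks test whether it extends to yeast.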